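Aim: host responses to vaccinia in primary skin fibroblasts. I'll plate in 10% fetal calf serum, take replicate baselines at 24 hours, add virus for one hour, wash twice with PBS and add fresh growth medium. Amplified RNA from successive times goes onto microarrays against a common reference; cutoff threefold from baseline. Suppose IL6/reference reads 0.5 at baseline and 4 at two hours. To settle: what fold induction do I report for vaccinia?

The common reference cancels when two time points are divided, so IL6 has risen 4/0.5, or eightfold, from baseline. That ratio includes everything done to the cells in between: virus, two washes and fresh medium.

Could the handling alone produce a rise this large? In these cells it could. Fibroblasts respond to fresh serum with a rapid wound-healing program, and IL6 is among the genes induced within the first few hours. These cultures were not serum-starved, which may soften the response, but replacing day-old medium after washing could still raise IL6 severalfold. The threefold cutoff therefore gives no protection, and the replicate baselines never received that stimulus.

No fold induction can be assigned to vaccinia yet. Report only an eightfold rise after infection plus medium change. Run time-matched mock infections with virus-free inoculum, identical washes and the same fresh medium, then divide infected by mock. A two-hour mock reading of 0.5 would mean eightfold induction, 4 would mean no viral effect, and 8 would mean twofold suppression.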